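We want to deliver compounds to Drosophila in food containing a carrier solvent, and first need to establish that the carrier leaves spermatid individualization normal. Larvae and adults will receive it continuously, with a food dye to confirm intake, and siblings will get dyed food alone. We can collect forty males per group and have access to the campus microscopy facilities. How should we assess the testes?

The usual objection to feeding experiments is that flies avoid the food, which your dye will reveal.

The harder part is certifying a process with several stages. Whatever you observe vouches only for the steps needed to produce it, leaving later damage invisible. In algal work, a dark-adapted fluorescence reading can look healthy after long storage even though sustained photosynthetic electron flow is undetectable, because the reading never tests it.

Here the tempting readings are phalloidin staining and mating. The first shows that actin cones advance, without showing what they leave behind. The second shows that at least some cysts deliver sperm. You could approve a harmful carrier and build its damage into every later experiment.

In a mutant, about half the cysts can fail despite fertile males, aligned cones and big cystic bulges. Whether a solvent can do that is only a suspicion, and electron microscopy would settle it. Screen with phalloidin, but treat a pass as unresolved. Then cross-section testes of both groups at two to four days, choosing central cysts with mature mitochondrial derivatives. Keep two tallies, one for axonemes sharing a membrane and another for excess cytoplasm, even around enclosed spermatids. Spread the sampling over several males, and accept the carrier only when both tallies fall within a preset margin of the siblings' values.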